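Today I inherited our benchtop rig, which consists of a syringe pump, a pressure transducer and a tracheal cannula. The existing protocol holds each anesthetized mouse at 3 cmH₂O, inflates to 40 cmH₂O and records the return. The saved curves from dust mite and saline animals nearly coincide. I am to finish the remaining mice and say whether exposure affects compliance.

These curves begin with whatever air each lung holds at 3 cmH₂O. That probably explains why such loops show only about a 6% deficit when degassed lungs would show about 35%. I therefore cannot read the overlap as normal compliance.

I will pilot a terminal step on this rig. Under deep anesthesia, each mouse gets five minutes of pure oxygen ventilation and five of airway occlusion. I will then inflate slowly to 40 cmH₂O, withdraw to −10 cmH₂O, and compare the deflation slopes, ΔV/ΔP, over 3–7 cmH₂O.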